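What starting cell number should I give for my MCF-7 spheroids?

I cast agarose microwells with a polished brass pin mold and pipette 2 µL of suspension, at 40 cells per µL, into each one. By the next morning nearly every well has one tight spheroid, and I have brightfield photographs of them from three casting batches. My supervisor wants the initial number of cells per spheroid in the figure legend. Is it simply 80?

Eighty is your nominal seeding number. Even with perfect pipetting, it is only an upper bound on how many cells came together.

Pulling pins out of agarose can tear its surface. Cells do not adhere to the gel, but they do lodge in the rough patches, and polishing or coating the mold may not help much. A tenth to a half can be stranded, most of them for days, while the rest form a perfectly tight spheroid. Yours could have started from 40 cells and still look convincing. That range is poorly established, so measure your own loss instead of applying it as a correction.

1. Keep the suspension stirred and count the cells in about ten test dispenses. The mean is your delivered number.
2. Choose a starting time. At that time, image several wells from each casting batch, focusing all the way from rim to bottom. This step matters most, because photographs focused on the spheroid miss cells higher up. Fluorescently labeled cells in spare wells are easier to count.
3. Subtract the cells outside the aggregate from the delivered number to get the starting number. Divide that by the delivered number to get the collected fraction.
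4. Check the answer by counting nuclei in a few aggregates before much division has occurred.
5. Give seeded and starting numbers separately, with the standard deviation, number of wells and time.

If essentially no cells lie outside the aggregates, the delivered count will do. If those plates are gone, write "Wells were seeded with a nominal 80 cells each; incorporation was not measured."

For large or erratic losses, try forming wells without a mold. Put 100 µL of 1.5% agarose at 40 °C into each well of a 96-well plate. Center a flat-tipped needle with a 260 µm bore 3 mm above it, and blow filtered 25 °C air at about 10 L/min for 30 seconds. Adjust flow and distance until a cavity forms without the liquid oscillating, then confirm by imaging that cells reach the bottom.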